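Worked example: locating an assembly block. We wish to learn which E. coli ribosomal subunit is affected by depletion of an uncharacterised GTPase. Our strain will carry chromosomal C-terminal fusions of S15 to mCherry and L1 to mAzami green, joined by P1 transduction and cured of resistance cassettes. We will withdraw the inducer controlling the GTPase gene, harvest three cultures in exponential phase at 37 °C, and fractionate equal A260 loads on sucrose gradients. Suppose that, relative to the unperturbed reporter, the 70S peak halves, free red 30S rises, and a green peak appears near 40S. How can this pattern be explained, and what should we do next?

Your two colours let you assign the peaks, since S15 marks small-subunit material and L1 marks large-subunit material. A green particle near 40S is therefore most naturally an incomplete or loosely folded 50S. If it cannot join a 30S, the 70S pool falls and red subunits accumulate without partners, which accounts for all three changes.

I did consider whether the two bulky tags could disturb assembly themselves. However, your comparison strain carries the same tags, so any constant burden is already in the baseline. To mislead you about the subunit, the tags would have to create a major 50S defect that appears only upon depletion. They might modestly sensitize the strain, but that stronger interaction is unlikely, particularly at 37 °C, where assembly is more forgiving than in the cold.

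The other possibility is that the 40S particle comes from damage to mature 50S subunits, or from slower growth generally. Slower growth alone would mainly change ribosome abundance and polysome content, and simple dissociation would give ordinary 30S and 50S peaks. Neither readily produces a distinct 40S species, and identically handled control lysates would reveal general preparation damage. Bear in mind that equal A260 loads show redistribution among particles, not amounts per cell.

The best explanation is that depletion blocks 50S assembly after L1 has bound, leaving a roughly 40S precursor and surplus free 30S. Next, restore the inducer or supply the GTPase in trans to confirm rescue, which in the latter case also excludes effects on downstream genes. Then collect the 40S fractions, check for incompletely processed 23S rRNA, and compare their proteins with mature 50S by quantitative mass spectrometry, looking for missing late proteins such as L16. A pulse-chase would show whether the particle can mature, and co-sedimentation of the GTPase with it would support a direct role.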